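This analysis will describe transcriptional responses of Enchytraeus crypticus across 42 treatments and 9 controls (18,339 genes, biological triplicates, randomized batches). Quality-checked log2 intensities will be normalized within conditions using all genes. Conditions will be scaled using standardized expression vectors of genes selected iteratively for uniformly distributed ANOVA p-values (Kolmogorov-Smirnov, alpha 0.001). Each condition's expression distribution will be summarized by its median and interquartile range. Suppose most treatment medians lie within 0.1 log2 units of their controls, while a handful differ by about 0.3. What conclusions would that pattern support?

Let's start with what conventional normalization relies on. Median and quantile methods suit closely related samples in which most genes are unchanged or changes balance. Worms under 42 treatments need not behave that way, so could we have forced their medians together? Here we use all genes only within conditions, where replicates should resemble each other. Between conditions, we scale on genes selected for behaving as though unchanged, leaving the medians free to move. Their similarity is therefore informative.

We do still need those reference genes to be a stable anchor. If every transcript doubled per cell, equal RNA loading and scaling would hide it, and uniform p-values would not warn us. To mislead us about relative shifts, though, a large set of genes would have to move in near lockstep and be selected in place of the stable ones. That is unlikely across 51 conditions, so this mainly limits claims about absolute RNA content.

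We can conclude that most treatments shift the centre of the expression distribution little, within about 7%, relative to the reference genes. A handful shift it by about 23% upward or 19% downward, which, if consistent across triplicates, supports a broad, directionally unbalanced response that median or quantile normalization would have erased. Treatments with steady medians may still strongly regulate many individual genes, and neither result measures total transcription per cell.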